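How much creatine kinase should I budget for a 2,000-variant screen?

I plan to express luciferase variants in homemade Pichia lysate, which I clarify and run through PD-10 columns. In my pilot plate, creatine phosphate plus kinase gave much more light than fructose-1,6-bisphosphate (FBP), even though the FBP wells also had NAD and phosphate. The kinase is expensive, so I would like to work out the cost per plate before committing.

The PD-10 step is what catches my eye. Creatine phosphate comes with its own enzyme, whereas FBP makes ATP through your lysate's glycolysis, and desalting probably strips out small molecules that pathway needs. Nobody has pinned down which ones, and supplying NAD and phosphate does not seem to compensate. Skip the column and FBP can give around twice the creatine phosphate yield in Pichia, so you may need no kinase at all. Settle that before costing anything.

1. Make fresh lysate. Suspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Bead-beat cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Spin at 1,500 g for five minutes, then 8,000 g for ten.

2. Put only part of it through a PD-10. Try each source at 20 mM in each portion, using 35% lysate, the same luciferase and no-template controls. This is the decisive experiment.

3. In the crude portion, run all eight combinations with and without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, in triplicate. Keep only what helps, as NAD can actually cost you yield.

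4. Vary FBP, magnesium, buffer, nucleotides and potassium together in a central composite design, fitting squared and pairwise interaction terms. Start near 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other NTPs and 0.1 mM amino acids. Give creatine phosphate its own tuning.

5. Inspect lack of fit and predicted R², then repeat the recipe in independent lysates.

The twofold figure is thinly supported and might shrink against well-tuned creatine phosphate, so budget from your own numbers. If crude lysate with FBP ties or wins, use it. If your screen requires desalted lysate, keep the kinase.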